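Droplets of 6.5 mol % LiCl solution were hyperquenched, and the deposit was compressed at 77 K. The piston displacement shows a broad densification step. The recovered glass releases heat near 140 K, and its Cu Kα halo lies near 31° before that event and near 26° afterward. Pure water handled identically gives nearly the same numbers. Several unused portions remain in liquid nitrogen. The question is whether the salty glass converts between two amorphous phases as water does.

Find out whether the dense glass has its own, lower glass transition before assigning a mechanism. The reason follows from how the signals arise.

Halo position reflects packing, and an exotherm reflects lost enthalpy. A single glass, squeezed and trapped, expands and releases heat once it becomes mobile. With enough salt this happens near 140 K, so matching water's end states cannot separate relaxation from polyamorphism.

Mobility can separate them, since two phases should each have a glass transition. To expose the dense one, warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Heat at 30 K/min just beyond the exotherm without crystallizing, anneal for 30 minutes at 128 K, cool, and reheat.

Polyamorphism predicts a first-scan transition near 120 K and a higher one on reheating. Relaxation predicts one large step near 140–142 K both times, as in a concentrated reference. Either can give a large rescan step, so the first scan carries the decision.

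Relaxation is likelier at this composition, but results differ among laboratories. Check with diffraction every 2 K, where smooth drift favors relaxation. Because broad overlapping halos can imitate drift, require calorimetry to agree.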